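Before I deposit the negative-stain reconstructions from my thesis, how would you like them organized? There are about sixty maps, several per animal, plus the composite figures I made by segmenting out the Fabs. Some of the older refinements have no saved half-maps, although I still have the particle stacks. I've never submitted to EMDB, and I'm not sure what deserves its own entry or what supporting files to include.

I'd organize them by animal, time point and antigen, with one EMDB entry per dataset. Use a representative reconstruction as the primary map and attach the other classes as additional maps. Give a class its own entry if it needs to be cited independently.

1. Make a spreadsheet linking every map to its sample, epitopes, thesis figure, particle count, symmetry, pixel size and resolution. Include stain, microscope, detector and software details.
2. For each entry, gather the unsegmented MRC maps, unfiltered and unmasked half-maps, a thumbnail and a recommended contour level. Add the mask and FSC curve where available, and check handedness and alignment in ChimeraX.
3. Rerun refinements lacking half-maps from the saved stacks, since single-particle depositions generally require them for the primary map. Deposit each new map with its matching halves, after checking that it still supports your assignment. If one can't be recovered, ask the EMDB help desk.
4. Treat the composites as illustrations. Put them, the segmented Fabs and the sessions in Zenodo or your institutional repository, citing the source accessions.
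5. Submit one entry through wwPDB OneDep, then reuse its metadata once the annotator is happy. You don't need an atomic model, and you can hold release for up to a year.

Archive the stacks with their alignment files, optionally in EMPIAR, and register with an email address that will outlast your studentship.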